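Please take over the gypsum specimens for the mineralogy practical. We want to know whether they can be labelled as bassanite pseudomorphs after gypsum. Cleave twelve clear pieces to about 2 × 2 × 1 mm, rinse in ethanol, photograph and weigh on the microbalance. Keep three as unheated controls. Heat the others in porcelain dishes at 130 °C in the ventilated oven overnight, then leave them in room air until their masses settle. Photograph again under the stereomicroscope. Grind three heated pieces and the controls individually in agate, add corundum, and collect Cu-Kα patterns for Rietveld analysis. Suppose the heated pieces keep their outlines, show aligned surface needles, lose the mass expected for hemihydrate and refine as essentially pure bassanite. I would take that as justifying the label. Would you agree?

The step that deserves most thought is the rest in room air, because it does more than cool the pieces. A night at 130 °C in a ventilated oven can take gypsum past hemihydrate to soluble anhydrite, whose open channels then absorb atmospheric water and return it to bassanite. Some of your bassanite may therefore form on the bench. That would undermine a claim about which phase existed in the oven, but your label says only what the specimen is now and whose shape it inherited. An intermediate phase leaves both statements true, and waiting for a steady mass means we analyse the material that students will handle.

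Grinding could also drive water from gypsum and create bassanite during preparation. However, the unheated controls get the same grinding, and the heated pieces are weighed before they reach the mortar. A brief ethanol rinse should remove surface moisture without extracting structural water, and the controls cover that too. Corundum is unreactive here, while any silica shed by the agate should be negligible with so soft a mineral.

Bassanite and soluble anhydrite have similar powder patterns, and needles encourage preferred orientation, so the refinement alone might leave some doubt. The balance supplies independent evidence. Each piece should weigh roughly 9 mg and lose about 15.7 percent as hemihydrate, against 20.9 percent as anhydrite, a gap of roughly 0.5 mg that is easily measured. A mixture of gypsum and anhydrite could mimic that loss, but gypsum's strong low-angle reflection would expose it. Grinding whole pieces also means an unconverted core cannot hide beneath the needles. Porosity and fine cracking are no objection, since a pseudomorph need only preserve the external form.

Yes, I would agree, and I will go ahead as planned. With retained outlines, the expected mass loss and matching diffraction patterns, I am confident that the risk of mislabelling these pieces as bassanite pseudomorphs after gypsum is small.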